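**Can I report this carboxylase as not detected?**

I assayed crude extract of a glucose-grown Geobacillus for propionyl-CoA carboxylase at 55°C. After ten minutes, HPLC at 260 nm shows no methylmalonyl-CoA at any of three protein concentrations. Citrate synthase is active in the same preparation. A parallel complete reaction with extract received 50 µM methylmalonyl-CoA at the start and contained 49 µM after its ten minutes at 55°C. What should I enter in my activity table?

Enter "not detected" and give your detection limit.

An empty chromatogram can mislead when a hot extract hydrolyzes the thioester as it forms. The product then ends up as free methylmalonate, which the UV detector misses. However, your added methylmalonyl-CoA survived essentially intact in the same extract, at the same temperature, for the whole incubation. Any made by the enzyme would have survived too. Direct HPLC is therefore adequate, and there is no reason to set up an isotope assay for the acid.

To get the limit, find the smallest amount of methylmalonyl-CoA that you can reliably detect in a stopped reaction. Divide that amount, in nanomoles per reaction, by ten minutes and by the milligrams of protein present. Report the activity as below this value, along with the growth substrate and assay conditions.

Keep the conclusion specific to this preparation. Active citrate synthase shows that the extract is not generally denatured, but glucose-grown cells might make little carboxylase. If the strain grows on propionate, you can test those cells with the same HPLC assay.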